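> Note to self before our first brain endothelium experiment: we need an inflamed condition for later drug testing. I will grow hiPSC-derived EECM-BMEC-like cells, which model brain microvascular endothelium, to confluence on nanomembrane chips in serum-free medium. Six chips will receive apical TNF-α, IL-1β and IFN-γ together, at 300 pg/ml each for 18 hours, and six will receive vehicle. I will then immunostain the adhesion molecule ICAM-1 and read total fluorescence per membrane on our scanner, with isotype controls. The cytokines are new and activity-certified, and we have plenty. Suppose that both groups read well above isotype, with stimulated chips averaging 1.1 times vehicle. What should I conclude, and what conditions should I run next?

The tempting reading of a 1.1-fold signal is that the stimulus was too weak and needs raising, since 300 pg/ml is well below the nanogram doses commonly used on endothelium. But total fluorescence is roughly ICAM-1 per cell multiplied by the number of cells remaining, and several quite different cultures could give that total.

Inactive cytokines are unlikely with new, certified stocks. Failed staining fits poorly with both groups reading well above isotype. Eighteen hours is normally ample for ICAM-1 induction, and apical delivery reaches the cells directly, so timing and access are weak explanations too.

A high baseline remains possible. These cells are known to express ICAM-1 at rest, which would compress the fold change. However, they are also known for increasing it clearly with cytokines, so baseline expression alone is not a satisfying account of an almost flat result.

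The remaining possibility is a strong response accompanied by cell loss. TNF-α and IFN-γ can act synergistically to injure endothelium, IL-1β adds to the activation, and serum-free medium offers less survival support. Injured cells may then detach from the membrane during staining washes. If ICAM-1 per cell tripled while a little over a third of the cells remained, the scanner would report about 1.1 times vehicle. Neither isotypes nor six replicates could distinguish that from an intact, unresponsive layer. The two readings call for opposite changes in dose, and escalation could leave a dying monolayer as the supposed drug-testing model.

The result therefore does not show that the cells failed to become inflamed. Activation masked by cell loss is the working explanation, held with only moderate confidence until the cells are seen.

Next, counterstain nuclei on the existing chips and image them for cell number, coverage and ICAM-1 per cell. Unless those layers prove intact and uninduced, which would justify going higher, run vehicle against 10, 30, 100 and 300 pg/ml of each cytokine for 18 hours with the same imaging. Adopt the lowest dose that clearly raises ICAM-1 per cell while preserving confluence.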